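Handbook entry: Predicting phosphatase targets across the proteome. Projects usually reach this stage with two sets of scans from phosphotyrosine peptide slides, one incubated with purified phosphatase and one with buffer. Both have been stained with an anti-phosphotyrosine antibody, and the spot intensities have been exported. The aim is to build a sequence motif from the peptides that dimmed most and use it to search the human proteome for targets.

Spot intensity reports antibody binding, which falls whether phosphate is removed or covered by protein. Both can be reproducible and sequence-selective, so either can produce a convincing motif. Validate the input before searching.

1. Run buffer, enzyme and an equal concentration of catalytic mutant, scoring well-stained spots as 1 − (treated/buffer). This tests dependence on catalysis. Investigate shared hits before discarding any, because cysteine mutants can trap real substrates.
2. Repeat with 100 µM orthovanadate and, separately, 600 µM soluble phosphopeptide. Preserved signal implicates the active site, although both can also prevent binding.
3. Stain for the enzyme itself to locate retained protein.
4. Before phosphotyrosine staining, strip treated and buffer slides in 6 M then 3 M urea, 20 minutes each, and wash with water. Returning signal indicates masking.
5. Incubate enzyme with soluble top hits, a random non-hit and a known substrate. Quench timed samples with 1% trifluoroacetic acid and quantify both peptide forms by HPLC. This matters most because it measures product, which hits should yield and the non-hit should not.

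Until then, label the motif and its predictions provisional.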